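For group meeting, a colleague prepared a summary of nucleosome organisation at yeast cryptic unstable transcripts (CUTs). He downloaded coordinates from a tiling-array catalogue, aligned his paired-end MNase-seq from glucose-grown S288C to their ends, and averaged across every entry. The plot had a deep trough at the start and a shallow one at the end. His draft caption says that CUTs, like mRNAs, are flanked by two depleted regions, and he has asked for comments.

Most people would first bootstrap the curve to see whether the shallow trough is significant. Yet a narrow confidence band cannot distinguish a weak dip at every locus from a strong dip at a few. Stable transcripts have 3′ depletion, and if even a fifth of this list were misclassified, they could account for most of his trough.

He should establish which entries actually accumulate without Rrp6. That requires replicated, strand-specific RNA-seq of glucose-grown S288C and its rrp6Δ derivative, normalised per ten million mapped reads and averaged. Entries pass when (mutant + 1)/(wild type + 1), taken base by base, holds at about two or above. Failures with ample reads are suspect, whereas those with few reads are unresolved.

He should then redraw unscaled 500 bp windows at each end for the original list, the passes and the failures, adding mRNAs and stable noncoding RNAs. If the trough follows the failures across nearby thresholds, the caption should say that confirmed CUTs show no well-defined 3′ depleted region. If the passes retain it, he should look next at neighbouring genes and nuclease bias.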